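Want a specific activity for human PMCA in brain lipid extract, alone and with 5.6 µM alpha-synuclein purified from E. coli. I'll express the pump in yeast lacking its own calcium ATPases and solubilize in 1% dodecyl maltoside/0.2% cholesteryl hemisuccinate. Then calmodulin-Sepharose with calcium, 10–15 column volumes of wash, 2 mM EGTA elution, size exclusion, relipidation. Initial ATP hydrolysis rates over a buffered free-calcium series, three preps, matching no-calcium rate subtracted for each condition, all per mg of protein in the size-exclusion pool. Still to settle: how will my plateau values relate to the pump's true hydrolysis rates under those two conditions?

My assay responds to ATP hydrolysis by anything in the tube, so I first ask what I would see with no working pump. Yeast ATPases, chaperones such as DnaK carried in with the alpha-synuclein, and spontaneous ATP breakdown could all give a signal. However, they would run at much the same rate with and without micromolar calcium, and each condition has its own blank, including one with alpha-synuclein. My subtracted curve would therefore be nearly flat.

To distort the plateau, a contaminant would have to be calcium-activated over the pump's range and contribute, say, a tenth of its rate. The obvious yeast candidates are deleted, and anything else from the host must survive calcium-dependent capture, extensive washing, EGTA elution and size exclusion. A comparable calcium-switched ATPase in the alpha-synuclein is also unlikely. I expect contaminants mainly to raise the blank.

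Could the subtraction hide real activity? PMCA needs calcium to form its phosphoenzyme from ATP, so very little pump turnover should be lost in a properly chelated blank.

The denominator is less exact. Impurities, inactive pump, relipidation losses and any ATP sites sealed inside vesicles count as protein without contributing activity. If 80% of the protein were working, accessible pump, I would read 20% low. That is an ordinary limit on a specific activity, and it cancels between conditions when I split the same relipidated preparation and leave the added alpha-synuclein out of the protein mass.

I therefore expect my plateaus to be good measures of the pump's calcium-dependent hydrolysis under both conditions, with any difference between them attributable to the pump. I would report them as µmol ATP per minute per mg of purified protein in brain lipid without calmodulin. They may somewhat underestimate the rate per mg of fully active pump, but their ratio should give the effect of alpha-synuclein faithfully.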